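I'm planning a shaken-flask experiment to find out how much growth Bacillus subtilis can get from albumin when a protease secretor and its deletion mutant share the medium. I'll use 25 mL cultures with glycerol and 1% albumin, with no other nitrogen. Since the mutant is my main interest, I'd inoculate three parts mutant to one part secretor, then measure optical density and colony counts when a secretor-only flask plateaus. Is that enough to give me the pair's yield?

Start with secretors in the majority, and replace the single harvest with a time course. Your mix is 75% non-producers. When Bacillus gets its nitrogen only through proteases, yield at a set time drops as that share climbs, and a large share can stop both strains growing. It is unresolved whether this is a permanent shortfall or a long lag, and one reading would confuse the two.

Labs also disagree on the outcome. Depending on substrate and conditions, mixtures in other species can draw level or come out ahead, so measure it for your pair.

1. Count each inoculum as density times volume, and divide mutant cells by the total.
2. Give every flask the same secretor inoculum. Add zero, one quarter, one or four times as many mutants, for 0, 20, 50 and 80%, keeping final volumes equal.
3. Replicate at high and low albumin, with glutamate and glycerol controls. Failed controls suggest antagonism or a setup error.
4. Read every flask to its plateau, holding flat ones well beyond the secretor-only plateau.

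Retain a ratio that keeps pace, allow more time for one that catches up, and increase the secretor share if growth stays low.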